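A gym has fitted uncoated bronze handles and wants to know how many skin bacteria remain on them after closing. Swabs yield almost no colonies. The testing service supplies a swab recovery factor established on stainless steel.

Most people would apply the supplied factor.

**Why might that fail?** Bronze is mostly copper, where contact plates can yield 100–1,000 times more colonies than swabs, despite near agreement on steel. Injured cells probably recover on gel but die during swabbing.

**What should be done?** Use both methods on separate, equal areas of bronze and steel. For each metal, calculate mean log10(contact count) − mean log10(swab count), then subtract steel's gap from bronze's.

**What should be reported?** Give each method's counts separately, with the measured gap. Evidence from laboratory strains may not hold here.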